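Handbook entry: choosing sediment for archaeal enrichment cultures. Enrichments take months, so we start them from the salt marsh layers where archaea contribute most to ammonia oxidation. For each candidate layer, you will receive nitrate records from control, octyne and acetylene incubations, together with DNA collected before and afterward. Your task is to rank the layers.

1. Hold off ranking by octyne rates, because even a renewed dose can leave bacteria active. The apparent winner may simply be the least inhibited layer.

2. Compare bacterial amoA before and after octyne incubation, because multiplication during nitrate production signals failed suppression. Such failures are too little studied to predict.

3. Where bacteria multiplied, estimate their residual activity by modeling gene counts and nitrate across all treatments. Fit layers individually, because inhibition can change with depth.

4. Rank by validated or well-fitted archaeal shares, because unchecked values may include bacteria.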